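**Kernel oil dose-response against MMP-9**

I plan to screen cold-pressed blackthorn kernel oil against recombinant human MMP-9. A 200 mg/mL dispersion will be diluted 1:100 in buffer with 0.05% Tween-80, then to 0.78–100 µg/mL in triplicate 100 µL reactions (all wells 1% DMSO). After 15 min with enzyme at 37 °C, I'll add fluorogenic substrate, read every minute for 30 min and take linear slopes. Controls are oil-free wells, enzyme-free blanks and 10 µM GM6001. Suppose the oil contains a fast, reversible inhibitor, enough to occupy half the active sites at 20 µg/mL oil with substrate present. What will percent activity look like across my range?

Let's start with the binding. A fast, reversible inhibitor settles to equilibrium quickly after we add substrate, so the traces should be linear, with slopes proportional to the uninhibited enzyme. Half occupancy at 20 µg/mL is already defined with substrate present, so we need no further correction for competition. For simple one-site binding, we write percent activity = 100/(1 + C/20), with C in µg/mL.

Could DMSO distort that? MMP-9 generally tolerates 1%, and every well contains the same amount. Even if it cost us a tenth of the activity, that factor would cancel when we divide by the oil-free wells. It would have to remove most of our signal window to matter, which is unlikely.

Next we ask whether the available inhibitor tracks the nominal dose, since oil can separate or hold a lipophilic compound in droplets. Our 2 mg/mL intermediate is an emulsion and needs mixing just before pipetting. In the wells, though, we have at most 100 µg/mL oil against roughly 500 µg/mL Tween-80, provided we use that buffer throughout. That should keep it dispersed for 45 minutes. Partitioning could soften the top of the curve a little, but our midpoint already includes its effect at 20 µg/mL.

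So we expect a smooth decline, sigmoidal on a log concentration axis. With twofold steps, activity should be about 96% at 0.78 µg/mL, 93% at 1.56, 86% at 3.13, 76% at 6.25, 62% at 12.5, 44% at 25, 29% at 50 and 17% at 100. The curve crosses 50% at 20 µg/mL with a Hill slope near one. We won't reach the bottom plateau within this range, while GM6001 should sit close to zero after blank subtraction.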